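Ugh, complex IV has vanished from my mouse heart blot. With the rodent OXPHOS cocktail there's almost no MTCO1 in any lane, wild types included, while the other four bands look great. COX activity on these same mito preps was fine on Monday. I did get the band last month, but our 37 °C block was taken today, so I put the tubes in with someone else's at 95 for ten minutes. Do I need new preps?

No, your preps should be fine. Ten minutes at 95 °C is almost certainly the cause. MTCO1 is extremely hydrophobic and aggregates when boiled in SDS, so it barely enters the resolving gel, while the other four subunits tolerate heat much better. Monday's normal COX activity fits with that.

Take fresh aliquots of the same preps, since the boiled tubes are unlikely to recover. Add sample buffer with reducing agent and incubate at 37 °C for 10 to 15 minutes, or on the bench for 30 minutes if the block is taken again. Around 5 µg of heart mitochondria per lane is plenty. Run one boiled sample beside its unboiled partner for confirmation, and you should see MTCO1 return at about 35 to 40 kDa only in the unboiled lane.

If you boiled everything you had, probe for COX4 instead, which survives heating and is a reasonable stand-in for complex IV abundance.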